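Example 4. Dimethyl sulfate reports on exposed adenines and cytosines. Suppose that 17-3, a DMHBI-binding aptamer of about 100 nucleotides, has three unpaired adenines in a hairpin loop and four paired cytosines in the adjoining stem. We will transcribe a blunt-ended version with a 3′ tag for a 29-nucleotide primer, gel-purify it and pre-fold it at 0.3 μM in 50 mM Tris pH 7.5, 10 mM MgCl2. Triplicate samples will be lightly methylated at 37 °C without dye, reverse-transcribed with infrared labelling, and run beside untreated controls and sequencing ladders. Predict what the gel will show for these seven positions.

The first place the RNA could go astray is folding, since the tag might pair with the aptamer. To change these seven positions, though, it would have to capture the loop or displace a local stem in much of the population. That needs substantial complementarity, which nothing here suggests, and magnesium at 10 mM should keep the stem stable at 37 °C.

Next, some dimethyl sulfate is lost to water and Tris. This lowers the dose at all seven sites without changing their ranking, and light treatment should release too little acid to overwhelm the buffer. The remainder methylates exposed adenine N1, while cytosine N3 is shielded by pairing with guanine. The adenine adducts survive ordinary workup and stop reverse transcriptase, whereas guanine N7 adducts are mostly read through. With light modification, most primers reach the hairpin, and many continue to full length.

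Expect three bands that are clearly stronger in the treated lanes, one per loop adenine, although their intensities may differ. Each will run one nucleotide shorter than the corresponding dideoxy ladder band, because the enzyme stops before the methylated base. The four cytosines should remain near untreated background, with perhaps a faint band if one occupies a fraying terminal pair.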